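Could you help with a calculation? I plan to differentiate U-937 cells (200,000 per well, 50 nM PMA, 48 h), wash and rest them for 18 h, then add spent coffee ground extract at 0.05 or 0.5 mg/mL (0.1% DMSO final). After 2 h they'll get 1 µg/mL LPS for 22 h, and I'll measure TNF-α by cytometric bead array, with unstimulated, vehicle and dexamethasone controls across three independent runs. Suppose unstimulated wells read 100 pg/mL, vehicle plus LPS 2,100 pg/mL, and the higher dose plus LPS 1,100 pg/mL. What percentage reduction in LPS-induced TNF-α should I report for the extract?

The quantity of interest is the TNF-α induced by LPS, so the unstimulated baseline is subtracted from both stimulated readings. LPS with vehicle induces 2,100 − 100 = 2,000 pg/mL, while LPS with extract induces 1,100 − 100 = 1,000 pg/mL. Using the raw readings would give 47.6%, which is the reduction in total TNF-α.

One possible complication is that the extract changes basal secretion, making the shared baseline inexact. That baseline is small, however. Even abolishing or doubling it would only move the result to 45% or 55%.

Another is that fewer living cells would also make less TNF-α. To explain the whole drop, the extract would have to disable roughly half the cells early on, since much of the TNF-α is secreted in the first several hours after LPS. Nothing given suggests that, and the vehicle control covers the 0.1% DMSO. A viability reading on the treated wells would support describing the effect as specifically anti-inflammatory, but it is not needed to calculate the reduction in the medium.

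The figure to report is 100 × (2,000 − 1,000)/2,000, a 50% reduction in LPS-induced TNF-α at 0.5 mg/mL extract relative to vehicle. It should be calculated within each run against that run's controls, then averaged across the three runs.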